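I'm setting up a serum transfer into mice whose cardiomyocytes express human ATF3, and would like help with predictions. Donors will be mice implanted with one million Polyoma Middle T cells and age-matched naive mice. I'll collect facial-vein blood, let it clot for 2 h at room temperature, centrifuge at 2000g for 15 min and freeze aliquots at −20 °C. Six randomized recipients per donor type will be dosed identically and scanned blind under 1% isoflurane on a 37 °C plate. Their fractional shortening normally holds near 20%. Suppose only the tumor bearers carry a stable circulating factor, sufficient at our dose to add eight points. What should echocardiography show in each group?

Your comparison depends on whether serum injection could raise fractional shortening by itself. Clotting releases platelet serotonin and growth factors, and injection adds volume and handling stress. However, the hemodynamic effects are brief, and ordinary serum is unlikely to produce a sustained gain approaching eight points in a remodeled ATF3 heart. Your naive serum is also prepared and given identically, so any small shared effect would appear in both groups. It would hide the difference only if it nearly exhausted the heart's capacity to improve, which is implausible from a starting value of 20%.

Anesthesia could also shift the readings, since isoflurane and cooling depress cardiac function. At 1% on a warmed plate, that effect should be modest and similar across groups. Room-temperature clotting and storage at −20 °C should preserve a factor that is stable, as you suppose.

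You should see fractional shortening rise from about 20% to about 28% in recipients of tumor-bearer serum, probably with a smaller end-systolic diameter, while recipients of naive serum stay near 20%. The gap of roughly eight points can fairly be attributed to something circulating in the tumor-bearing donors.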